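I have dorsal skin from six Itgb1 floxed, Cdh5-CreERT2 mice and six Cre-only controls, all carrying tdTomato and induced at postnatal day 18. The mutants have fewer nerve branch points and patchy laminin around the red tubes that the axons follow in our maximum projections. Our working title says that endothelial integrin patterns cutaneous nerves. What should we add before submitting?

Those red tubes may be the nerves' own sheaths. Perineurium expresses enough Cdh5 to recombine with your driver, and losing a receptor there can change nerve branching. Cre-only controls cannot tell you which deletion mattered.

Start by staining thick sections for CD31 and neurofilament. Step through single confocal planes of the larger bundles, looking for red, CD31-negative tubes that enclose axons. VE-cadherin staining will not help, because both structures carry it.

Next, sort tdTomato-positive cells from both genotypes and measure Itgb1 in those with Krt19, Slc2a1, Itgb4 and Perp but no Pecam1. If these and the other non-endothelial cells never express it or clearly keep it, your interpretation is much safer.

Otherwise, the essential addition is a second driver. Your title requires one shown to leave perineurium untouched. To test the sheath, use Krt19-CreERT and count branch points per labeled nerve structure against reporter-bearing controls. Match hair cycle stages and inspect the follicles, which this line also targets. Its labeling is sparse, so normal nerves would not exclude a sheath role.

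Meanwhile, change the title to "integrin in Cdh5-expressing cells" and name both candidates in the abstract.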